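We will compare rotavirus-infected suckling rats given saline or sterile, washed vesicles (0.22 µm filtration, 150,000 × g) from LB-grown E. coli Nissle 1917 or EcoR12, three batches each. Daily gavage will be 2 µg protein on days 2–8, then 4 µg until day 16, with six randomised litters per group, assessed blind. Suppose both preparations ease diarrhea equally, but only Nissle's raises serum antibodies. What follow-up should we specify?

Vesicles carry protein, lipopolysaccharide and other immune stimulants from their parent strain. They can ease diarrhea through local barrier and innate responses, whereas raising serum antibodies involves B cell activation, so the two outcomes need not move together.

Equal protein need not mean equal vesicle numbers. For that to explain the result, EcoR12 would have to supply so much less material that it left antibodies unchanged while still matching Nissle's relief of diarrhea. Both are E. coli, grown and washed identically, so a large gap is unlikely, and three batches each guard against an odd preparation. Protein mass is also a valid definition of the dose we would administer. We will therefore read the result as a real difference between the preparations at this dose: both relieve diarrhea, Nissle's also stimulates a systemic antibody response, and that rise is not required for symptom relief.

Follow-up will establish what those antibodies recognise and whether they help. We will measure total and rotavirus-specific IgM, IgG and IgA in day 16 serum, alongside anti-vesicle antibodies, virus neutralisation and intestinal IgA. Rotavirus-specific antibody-secreting cells in spleen and mesenteric nodes will distinguish the pups' own response from maternal antibody. Litter will remain the unit of analysis. A rise in rotavirus-specific responses would support an adjuvant effect and justify a rechallenge study, while a rise confined to total or anti-vesicle antibody would indicate general stimulation or a response to the vesicles themselves.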